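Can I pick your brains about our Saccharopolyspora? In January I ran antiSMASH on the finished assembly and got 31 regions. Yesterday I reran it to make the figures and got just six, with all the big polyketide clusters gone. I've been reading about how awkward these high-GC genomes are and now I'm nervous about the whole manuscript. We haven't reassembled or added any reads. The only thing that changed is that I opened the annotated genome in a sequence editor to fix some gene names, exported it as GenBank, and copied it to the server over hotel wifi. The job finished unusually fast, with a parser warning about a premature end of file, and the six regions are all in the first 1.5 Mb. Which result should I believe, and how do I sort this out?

Believe January's 31 regions. Yesterday's file was almost certainly truncated, which explains the warning, the quick run and nothing appearing beyond 1.5 Mb. High GC isn't the problem.

1. Check that your local export contains the full sequence and ends with a line reading //.
2. If it does, the transfer failed. Resend it with rsync and compare checksums at both ends.
3. If it doesn't, export again with the whole genome selected. Failing that, make the name changes in a copy of January's file.
4. Rerun with January's antiSMASH version and settings, since changes can shift the count slightly.

You should get all 31 back. If you kept January's output folder, it's also fine for the figures, apart from the old gene names.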